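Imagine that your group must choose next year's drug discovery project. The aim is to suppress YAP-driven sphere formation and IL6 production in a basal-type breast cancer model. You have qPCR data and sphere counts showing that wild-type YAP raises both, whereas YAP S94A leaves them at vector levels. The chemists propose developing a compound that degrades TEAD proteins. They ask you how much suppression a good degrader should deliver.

You may be tempted to promise nearly complete suppression. But that forecast treats mutating YAP as equivalent to removing TEAD. S94A also loosens YAP's association with serum response factor, or SRF, and TEAD depletion can increase the very responses that this mutant abolishes. Your chemists could make an excellent degrader and get more spheres and more IL6.

So base the forecast on depleting TEAD while YAP remains wild-type.

Begin by finding which paralogs are expressed, and silence them together, typically TEAD1, TEAD3 and TEAD4 in mammary cells. You need four groups: vector and YAP, each with control or TEAD shRNA. Add an SRF shRNA pair if possible. Leave hyperactive YAP in the freezer, because anchorage-independent growth muddies sphere counts.

Next, make sure CYR61 and ANKRD1 go down, or you have learned nothing. Don't rely on CTGF, which answers to both factors.

Now, for each readout, take YAP minus vector under knockdown and divide by YAP minus vector under control shRNA. Look at the raw baselines too. A ratio near zero, in healthy cells, supports the project. An intermediate ratio suggests partial dependence or incomplete silencing. Around one, you have no grounds to promise suppression, and above one, a degrader might make matters worse.

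Before committing money, restore shRNA-resistant TEAD to check specificity, including versions that cannot bind DNA or YAP to probe the transcriptional complex's role.

What if you need another target? Nominate factors by target-set enrichment among genes induced within hours of YAP activation, and deplete each. Ask whether S94A weakens their binding, and whether their depletion reduces YAP at target promoters.

Keep the limits in mind. Residual TEAD could still contribute, and binding in extracts needn't be direct. Support for the SRF mechanism is narrow and doesn't extend to luminal cells, so let your own model decide.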